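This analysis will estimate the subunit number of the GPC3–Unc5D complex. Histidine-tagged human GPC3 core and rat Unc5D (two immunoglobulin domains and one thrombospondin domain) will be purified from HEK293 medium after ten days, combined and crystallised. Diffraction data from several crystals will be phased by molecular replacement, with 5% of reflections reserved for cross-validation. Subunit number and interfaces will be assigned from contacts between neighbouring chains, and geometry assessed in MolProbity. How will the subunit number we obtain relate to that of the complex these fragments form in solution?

Let's start in the medium, where we collect only what the cells have folded and secreted. Over ten days some protein may be clipped or aggregate, and purification leaves behind anything that has lost its tag. We also carry forward a mixture of glycoforms. To change the subunit number, these steps would have to remove or alter a binding surface on much of the protein. With secreted domains made in mammalian cells, we would mainly expect a loss of yield.

Next we mix the partners, and they distribute among free chains, partial assemblies and the complete complex. Crystallisation uses high concentrations and selects whatever packs well, leaving the rest in the drop. We therefore tend to see the fully assembled form and lose information about how abundant it was.

Then we turn diffraction into chains and chains into a count. The asymmetric unit can hold part of a complex or several, so we include symmetry mates when examining neighbours. Here we must ask whether the lattice has built an assembly of its own, since neither the reserved reflections nor MolProbity would detect that. To fool us, though, packing contacts would have to resemble real interfaces and join the chains into a convincing closed unit. They are usually small and extend indefinitely through the crystal, whereas real assemblies tend to close through extensive, complementary, conserved surfaces. The risk becomes serious if our count depends on one slight contact. Recurrence in different crystal forms would reduce it further, although several crystals of one form would not.

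So we expect a count based on a closed assembly with substantial interfaces to match the fully assembled complex these fragments form in solution, possibly alongside smaller subcomplexes on dilution. It is a sound estimate, and native mass spectrometry or SEC-MALS across concentrations would confirm it and show how readily it dissociates.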